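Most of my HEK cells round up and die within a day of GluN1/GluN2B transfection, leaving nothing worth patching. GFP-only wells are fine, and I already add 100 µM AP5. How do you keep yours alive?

This is most likely excitotoxicity despite the AP5. It is a competitive antagonist, so glutamate from the serum and the cells can overcome it, and DMEM already supplies plenty of glycine. Check your bottle too, because 100 µM DL-AP5 contains only 50 µM of the active isomer.

I'd use 200 µM D-AP5 plus 200 µM 7-chlorokynurenic acid to cover both agonist sites, with MgCl2 raised to about 10 mM. Add these at transfection and at every medium change. Use glutamate-free medium without glutamine from then on, since glutamine is another glutamate source, and dialysed serum if you have it. Plain DMEM has no glutamate, whereas DMEM/F12 does.

The next suspect is too much expression. Try about 0.5 to 1 µg total DNA per 35 mm dish, at 1:1:1 GluN1:GluN2B:GFP, and change the medium after four to six hours. Plate on poly-D-lysine and record at 18 to 24 hours, choosing flat, modestly green cells, as the brightest are usually the sickest.

To separate the two in one round, compare your current conditions with stronger block, a quarter of the receptor DNA topped up with empty vector, and both changes together. Include a well with GluN1 and empty vector, which makes no functional channels. Rescue by stronger block confirms excitotoxicity, while death with GluN1 alone points to expression load or a dirty prep. If blockers and lower DNA both fail, remake both plasmids endotoxin-free.

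If protection is only partial, ketamine at around 500 µM is a good fallback, though it needs thorough washout. Avoid MK-801, which washes out too slowly for convenient recording. For a long project, inducible expression may be worth setting up.

On patching day, leave each coverslip in blockers until you need it, then wash for several minutes in the chamber. Test at −60 mV in magnesium-free solution with brief pulses of 100 µM glutamate plus 100 µM glycine. If currents grow over the first few applications, keep washing before collecting data.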